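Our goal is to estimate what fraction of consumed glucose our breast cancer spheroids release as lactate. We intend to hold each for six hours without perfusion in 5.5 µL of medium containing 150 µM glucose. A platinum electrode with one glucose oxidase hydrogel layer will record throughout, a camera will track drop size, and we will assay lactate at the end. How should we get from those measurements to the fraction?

The fraction depends most on getting glucose consumption right. In drops like yours, the enzyme's hydrogen peroxide collects and adds current for hours. A calibration made under flow then hides part of the consumption, which inflates the lactate fraction.

1. Rehearse the full six hours without spheroids, at the same volume and glucose level, with an enzyme-free hydrogel electrode in each drop. Keep these controls in later runs. Some setups have little interference, so use direct calibration if the enzyme-free signal is minor and glucose reads correctly after allowing for evaporation.

2. Calibrate under flow on both sides of each recording to follow sensitivity loss, and obtain the slope S.

3. Fit the camera volumes to V(t) = V0 − E·t. Convert background-subtracted current to y = I·V(t)/V0.

4. If peroxide is prominent, try y = a·exp(−kP·t) + c·exp(−k·t), which assumes a mixed drop, linear response and first-order uptake. Provisionally assign the larger rate to glucose depletion, k. A drop containing only peroxide might help identify the clearance rate, kP. Exclude fits with complex exponents, which initially rising traces can produce, as they cannot distinguish the two processes.

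5. Remove the sensor's consumption. For a coating that captures half its peroxide, kE ≈ S/(F·V0), with F being Faraday's constant. The tissue constant is kS = k − kE.

6. Calculate glucose as C(t) = C0·exp(−k·t)·V0/V(t). Integrating the uptake rate kS·C(t)·V(t) over the run length T gives U = (kS/k)·C0·V0·[1 − exp(−k·T)].

7. Assay glucose in sister spheroid drops at two, four and six hours. The fitted rates could also include diffusion lags or cellular peroxide removal.

Finally, divide the moles of lactate released by 2U to get the apparent fraction, since one glucose yields up to two lactates. Use the modeled U if the glucose assays support it, and otherwise calculate U from the assays.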